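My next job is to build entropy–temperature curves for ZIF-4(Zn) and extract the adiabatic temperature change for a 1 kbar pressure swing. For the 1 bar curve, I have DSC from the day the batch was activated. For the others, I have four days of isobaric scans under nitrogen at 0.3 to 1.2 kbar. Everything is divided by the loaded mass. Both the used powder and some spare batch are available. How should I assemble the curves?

Replace your 1 bar curve before subtracting anything. Nitrogen gets into this framework and can alter it lastingly within hours, well short of published amorphization or recrystallization conditions. The transition may rise by tens of kelvin and most of the heat may disappear. Your present curves would count that one-time change as reversible cooling.

1. Establish the starting state. Run calorimetry and diffraction across the transition on spare powder, and quantify what never transforms. Check particle size, because coarse crystals may already be inactive.

2. Decide which material you want. For the empty framework, repeat the pressure work in a non-penetrating fluid such as silicone oil. For operation in nitrogen, continue below.

3. Expose fresh portions near 1 kbar for increasing times, rescanning each at ambient pressure. Expect a plateau after roughly a day, and exclude pressure scans made before it.

4. Most importantly, treat the used powder as a new sample. Scan widely for its ambient peak, then collect quantitative diffraction above and below it. Include the dense polymorph in the refinement. Using fractions of total mass, calculate f = 1 − w(dense) − w(untransformed). Report ΔS(total) and ΔS(active) = ΔS(total)/f, calling the latter a lower bound if any inactive material goes uncounted.

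5. Build the curves per total mass, using the post-exposure ambient scan and that powder's heat capacity. Read the temperature change at constant entropy. Fit dT/dp from pressurized points only. Their extrapolation may miss the ambient peak, probably because gas escapes, so swings ending at 1 bar are less certain.

6. Compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal pressure sweeps. Shrinking heat with a steady slope suggests accumulating inactive mass. Recheck before any reuse.

The role of retained gas is inferred and reactivation is untested, so verify any attempted regeneration by calorimetry and diffraction.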